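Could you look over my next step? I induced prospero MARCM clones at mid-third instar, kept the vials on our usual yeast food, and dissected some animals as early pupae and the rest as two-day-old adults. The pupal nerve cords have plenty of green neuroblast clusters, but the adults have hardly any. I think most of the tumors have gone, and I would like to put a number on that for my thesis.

Your reading is sound. I would worry about false regression if you had held them as larvae for a week, because late-induced prospero neuroblasts then turn quiescent-like, often lose GFP, and must be counted by Miranda instead. Yours went through metamorphosis, when most such tumors really disappear by differentiating.

Go ahead with your normal scoring. Blind the slides, count green neuroblast clusters in each whole cord, and compare stages using animals as replicates. Report both clusters per cord and the proportion of animals with tumors, scoring any green neurons separately.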